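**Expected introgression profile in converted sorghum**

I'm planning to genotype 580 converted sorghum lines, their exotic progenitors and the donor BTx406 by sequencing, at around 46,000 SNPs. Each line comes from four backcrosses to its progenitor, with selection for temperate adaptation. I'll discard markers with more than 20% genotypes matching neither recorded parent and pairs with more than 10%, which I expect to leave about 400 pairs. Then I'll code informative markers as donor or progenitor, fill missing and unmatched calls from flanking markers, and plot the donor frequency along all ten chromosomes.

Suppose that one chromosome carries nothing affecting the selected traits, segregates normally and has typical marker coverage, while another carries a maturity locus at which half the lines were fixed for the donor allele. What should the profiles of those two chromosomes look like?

Let's draw the baseline first. The F1 is half donor, and each backcross halves that, so after four we expect 1/32, or about 3%. Selfing turns heterozygous segments into homozygous ones without changing the average allele frequency. With 400 informative lines, sampling scatter at one position is roughly one percentage point, and neighbouring markers wander together because they share segments.

At the maturity locus, half the lines are homozygous donor, so we mark about 50%. Linked DNA comes along with the selected allele, and recombination trims it differently in each line. Averaging those segments gives us a peak with shoulders extending over roughly tens of centimorgans.

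Could genotypes matching neither parent distort this? Wrong pedigrees or contamination can mimic donor alleles, but we remove the worst pairs and markers, and fill the remaining unmatched calls from their neighbours. Residual errors might nudge the baseline or blur a breakpoint. To manufacture or move a peak this large, they would have to miscall the same stretch of linked markers in a large fraction of the lines, which is unlikely after those filters.

We also score only lines whose parents differ at a marker. If progenitors already sharing the donor haplotype drop out near the locus, the local frequency can exceed the fraction across all lines. That can alter the height, but the peak would remain.

So we expect the neutral chromosome to be low and roughly flat at about 3%, with small wiggles. The other should rise to about 50% at or near the maturity locus and fall towards 3% on either side, as far as chromosome length allows. On a physical map, the peak will be narrower in a freely recombining arm, and broad or lopsided near the centromere.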